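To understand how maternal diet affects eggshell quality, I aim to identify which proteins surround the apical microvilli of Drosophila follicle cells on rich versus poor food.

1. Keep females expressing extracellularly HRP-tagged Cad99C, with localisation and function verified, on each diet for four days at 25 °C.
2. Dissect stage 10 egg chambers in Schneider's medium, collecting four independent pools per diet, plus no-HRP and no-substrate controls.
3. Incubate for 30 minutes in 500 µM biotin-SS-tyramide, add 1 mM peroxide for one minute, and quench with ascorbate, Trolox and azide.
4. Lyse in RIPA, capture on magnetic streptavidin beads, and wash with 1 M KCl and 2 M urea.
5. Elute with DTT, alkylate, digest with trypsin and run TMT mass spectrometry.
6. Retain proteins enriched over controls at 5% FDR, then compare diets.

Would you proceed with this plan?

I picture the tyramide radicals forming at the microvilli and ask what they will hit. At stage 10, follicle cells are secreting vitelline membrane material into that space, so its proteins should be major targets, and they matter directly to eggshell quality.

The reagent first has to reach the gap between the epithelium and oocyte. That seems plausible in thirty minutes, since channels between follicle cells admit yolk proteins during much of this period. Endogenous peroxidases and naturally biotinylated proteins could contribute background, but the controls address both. The verified Cad99C tells me where the radicals start, but where do they end up after a full minute with 500 µM substrate? The usual radius of a few hundred nanometres at most assumes they are consumed nearby, and nothing in the plan tests that. Reasoning only takes me as far as that doubt. The rest comes from a limited set of experimental results with HRP in egg chambers: these conditions put most of the biotin on the basement membrane, several micrometres from an apical enzyme, possibly because nearby targets saturate. Your diet comparison therefore risks describing the wrong face of the cell, and both negative controls would still be clean.

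I would lower the substrate concentration, guided by imaging, before collecting any pools. First, dissect stage 10 chambers exactly as you will for proteomics and divide them among 500, 50, 40, 20 and 10 µM probe. Incubate for 30 minutes, give 1 mM peroxide for one minute, quench and fix. Next, stain for the bait and biotin and image from the apical surface through to the basement membrane. For each cell, locate both peaks and divide apical by basal biotin intensity, subtracting background from each. Choose the concentration giving coincident peaks, a high ratio and reliably detectable signal on both diets. Expect about 10 µM, since even 50 µM can leave the label basal and lateral. Then run the TMT experiment at that concentration.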